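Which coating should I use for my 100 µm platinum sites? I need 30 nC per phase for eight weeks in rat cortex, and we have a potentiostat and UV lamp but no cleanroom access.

I'd use electrodeposited PEDOT/pTS, which needs only your potentiostat. Assuming 100 µm diameter discs, 30 nC is 0.38 mC/cm². That exceeds bare platinum's roughly 0.05 to 0.15 mC/cm², but is within the 1 mC/cm² or more that PEDOT typically manages in saline.

Clean the sites by cycling in 0.5 M sulfuric acid between −0.2 and +1.2 V against Ag/AgCl until the CV stabilises, then rinse well. Roughen the platinum if it is thick enough, because delamination is the main risk over eight weeks. Deposit from 0.1 M EDOT and 0.05 M sodium p-toluenesulfonate in 1:1 acetonitrile and water, after checking that your insulation tolerates it. Start at 1 mA/cm², about 80 nA per site, for 100 to 150 seconds. Aim for an even, dark film, as thick ones tend to crack.

Use cathodic-first, charge-balanced pulses, such as 150 µA for 200 µs, and keep the electrode potential above −0.6 V after subtracting access voltage. Before implanting, sterilise a few spares with ethylene oxide and pulse them in PBS at 37 °C for your study's total pulse count. Look for stable impedance and two to three times the charge capacity you need, since limits fall in tissue. Recheck transients weekly in the animals.

If the film peels or lacks that margin, buy probes with sputtered iridium oxide, which has the stronger chronic record and is my preference for many hours of daily pulsing. Electrodeposited iridium oxide is another option you can make yourself. Your UV lamp would allow a PEDOT/PVA hydrogel, but the extra steps are worthwhile mainly if a soft interface is part of the study.

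Whichever you choose, 30 nC is well above the roughly 4 nC per phase damage threshold often quoted for penetrating microelectrodes. Your sites are larger than most of those, but run a small histology pilot at your intended pulse rate before committing the cohort.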